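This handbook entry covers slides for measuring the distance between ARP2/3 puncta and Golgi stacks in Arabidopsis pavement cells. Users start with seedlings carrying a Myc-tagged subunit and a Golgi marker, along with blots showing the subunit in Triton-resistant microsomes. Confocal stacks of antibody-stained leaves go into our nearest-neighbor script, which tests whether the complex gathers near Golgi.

1. Pre-fix for 20 minutes in fresh 400 µM MBS crosslinker. Aldehydes alone can let ARP2/3 escape despite its Triton resistance in microsomes, distorting distances.
2. Continue anchoring for one hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Make both baths in PIPES-EGTA-magnesium buffer with 0.05% Triton, since Tris, glycine and thiols consume MBS.
3. Wash, freeze-shatter and permeabilize with 0.1% Triton, which the anchored complex tolerates. Saponin is no proven alternative to anchoring.
4. Check against MBS-free and untagged controls before running the script, because the evidence is only qualitative.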